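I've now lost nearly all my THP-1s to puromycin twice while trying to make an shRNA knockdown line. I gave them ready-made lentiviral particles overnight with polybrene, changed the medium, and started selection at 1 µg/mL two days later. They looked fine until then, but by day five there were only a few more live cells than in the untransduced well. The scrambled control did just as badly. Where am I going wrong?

Most likely too few cells are being transduced, which is common with THP-1s. The scrambled result argues against a toxic knockdown.

- Improve delivery by spinning cells with virus at 800 to 1,000 × g for 60 to 90 minutes at 32°C, with 4 to 8 µg/mL polybrene. Try MOIs of 5, 10 and 20, and select after 72 hours.
- Check the particles on HEK293T cells with selection. Poor survival there too suggests a weak stock that needs replacing.
- Run a kill curve from 0.25 to 2 µg/mL, although your dose is typical. Use the lowest that kills within five days.

A parallel GFP virus, read before selection, quickly separates poor delivery from harsh selection. Keep survivors above roughly 200,000 live cells/mL in smaller wells with 20% serum, because sparse THP-1s recover badly.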